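How much of a result belongs to the stock it was obtained in? Plant pathologists judge whether blackleg fungus overcomes a resistance gene by inoculating canola that carries it. Some canola backgrounds weaken that resistance, for unknown reasons, and the fungus is credited with a virulence it doesn't have.

Yeast workers meet something similar when ranking enzymes by how well they rescue a deletion strain. A much-engineered host may grow slowly whatever it receives, perhaps because its chromosomes are rearranged, so good and poor enzymes tie. The mechanisms need not be related, but each time the supposedly neutral host shapes the score.

That brings me to your project.

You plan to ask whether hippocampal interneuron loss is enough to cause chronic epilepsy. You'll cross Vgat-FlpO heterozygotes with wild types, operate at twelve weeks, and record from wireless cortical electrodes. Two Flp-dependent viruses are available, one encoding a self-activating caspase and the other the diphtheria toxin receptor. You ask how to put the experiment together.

Your host was also chosen for a useful gene, with the rest taken on trust, so its own weaknesses will look like your doing. Read mouse for canola, ablation for fungus and seizures for lesions, and you can see how cell loss could be blamed unfairly.

In fact, Vgat-FlpO heterozygotes can have spontaneous seizures after injection and implantation alone. Be prepared for half or so, although that figure rests on one colony, and weakened inhibition is only a suspected cause. Wild-type littermates cannot control for this.

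The pathologist can switch backgrounds, but your targeting needs the driver, so compare carriers with carriers. Choose the receptor virus, because caspase kills on expression and leaves no clean baseline. Randomize to toxin or saline, adding toxin-treated reporter controls. Let them recover for a fortnight, record a baseline week, then keep recording through treatment and four further weeks. Don't start late, when ablated and unablated rates can look alike, and base your claim on the difference between the groups' changes in frequency.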